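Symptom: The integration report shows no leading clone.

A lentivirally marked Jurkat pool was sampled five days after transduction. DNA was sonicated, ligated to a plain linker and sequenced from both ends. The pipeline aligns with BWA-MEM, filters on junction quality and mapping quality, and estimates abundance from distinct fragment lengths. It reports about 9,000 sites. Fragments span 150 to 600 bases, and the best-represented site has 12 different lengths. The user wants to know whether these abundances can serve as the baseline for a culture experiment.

Diagnosis: The fragment counts are suitable for the baseline.

Counting lengths goes wrong when a clone contributes so many molecules that independent fragments often break at the same position. Its count levels off, and it can be substantially underestimated even after statistical correction. Here the largest site occupies just 12 of about 450 possible lengths, so such coincidences are rare. Each length is a good stand-in for one starting molecule, and counting it once removes PCR duplicates.

A leading clone can also disappear when a whole-read identity filter rejects all its reads together. This pipeline applies no such filter. An even distribution is also what you would expect so soon after transduction.

Action: Finish the usual analysis.

1. Keep the existing alignments. Confirm that accepted reads match exactly at the first three genomic bases after the vector and have at least 60 aligned bases.
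2. Retain reads overlapping repeats only if they pass the mapping quality threshold chosen from your controls. List ambiguous hits separately, since clustering them can create false sites.
3. Merge junction positions within about seven bases, and confirm that a slightly wider window barely changes the site count.
4. Count the distinct fragment lengths at each site. Divide each count by the sum over all sites to obtain its abundance. The usual maximum-likelihood correction can stay on, although it will change little.
5. Report the counts beside the fractions. A site seen in two fragments cannot be ranked reliably against one seen in three.
6. Save these settings and use them for every later sample.

There is no need to remake this library with molecular barcodes. If a clone expands later, compare its fragment fraction with its read fraction, because a much lower fragment fraction would then suggest that it is running out of lengths.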